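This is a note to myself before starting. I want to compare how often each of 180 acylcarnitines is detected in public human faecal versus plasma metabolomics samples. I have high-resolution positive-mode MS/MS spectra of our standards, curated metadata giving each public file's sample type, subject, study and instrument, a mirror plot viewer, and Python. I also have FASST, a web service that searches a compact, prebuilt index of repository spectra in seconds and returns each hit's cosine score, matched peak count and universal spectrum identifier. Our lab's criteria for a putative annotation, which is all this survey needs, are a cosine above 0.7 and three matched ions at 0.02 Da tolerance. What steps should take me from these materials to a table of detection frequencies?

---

The short route is to search each standard in FASST, keep hits above 0.7 with three matched ions, join the metadata and divide. Where could that mislead me?

Isomers will often be indistinguishable, but putative annotation allows for that, and I can report them as groups. Repeated subjects and unequal studies could distort the counts, but my metadata lets me handle both in the tabulation. A missing MS/MS spectrum does not prove absence, but I am only claiming detection.

That leaves the scores themselves. FASST searches a compact index, so its cosine and peak count describe the indexed version of a spectrum. As I understand such indexes, they gain speed partly by binning and discarding peaks, although I do not know this one's exact settings. Would that matter here? I know that acylcarnitines fragment sparsely, with a dominant ion at m/z 85.028 and a few weaker ones. Dropping one weak ion could take a real match below three. Conversely, stripping unrelated peaks from a crowded spectrum could lift a poor match above 0.7. Faeces and plasma have different backgrounds and abundances, so these errors need not cancel. Filtering the returned scores therefore risks applying our criteria to the wrong spectra, and viewing a few mirror plots would not repair the counts. The identifiers offer a remedy, because they lead back to the originals.

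I will first fix the eligible set as indexed, human, high-resolution, positive-mode MS/MS files of either sample type. I will search all 180 standards by precursor mass with looser score and peak thresholds, treating the hits as candidates. In Python, I will retrieve each original spectrum by its identifier and recompute the cosine and matched ions at 0.02 Da, using mirror plots to confirm that the scoring behaves. Then I will divide subjects with a passing match by all eligible subjects, for each compound and sample type, retaining study and instrument breakdowns.

I cannot predict how many calls will change, but I am confident that only matches passing on the original spectra should enter my table.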